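When does a strict criterion give a misleading answer? Thetis cells, found in mouse lymph nodes, are usually counted only if they show the marker RORγt. One subset makes so little that, in young mice, this requirement misses many of its members.

Similarly, biochemists often accept two proteins as partners only if capturing either one brings down the other. Real partners in a membrane complex can pass in just one direction, possibly because a tag is buried or the complex comes apart. In each case, something true of the best examples has been demanded of them all.

**Exercise**

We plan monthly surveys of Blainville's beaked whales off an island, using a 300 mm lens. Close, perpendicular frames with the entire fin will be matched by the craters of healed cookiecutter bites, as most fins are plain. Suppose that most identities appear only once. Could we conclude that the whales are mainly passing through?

**Solution**

Every frame must resemble an ideal fin portrait before its scars are examined. This requirement corresponds to the marker gate and the two-way capture, while angled scar views correspond to the faint cells and one-way partners. If those views hold the evidence linking sightings, residents will look like a succession of strangers. The conclusion would therefore be premature.

In Rice's whales, depressed bites can be more visible obliquely, probably because of shading. The benefit is unmeasured, and for beaked whales it needs testing. Retain all readable frames, whatever their angle or distance. Grade them on focus and contrast, with angle and fin visibility scored separately. Then match a subset with and without oblique frames, and count how many single sightings become resightings on which two examiners agree.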